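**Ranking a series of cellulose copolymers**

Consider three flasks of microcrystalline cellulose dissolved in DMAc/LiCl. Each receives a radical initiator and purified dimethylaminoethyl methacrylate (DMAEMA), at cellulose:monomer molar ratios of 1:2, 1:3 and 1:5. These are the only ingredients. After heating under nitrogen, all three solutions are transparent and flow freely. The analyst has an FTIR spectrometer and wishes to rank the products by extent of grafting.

Precipitate each mixture directly in water, wash it thoroughly and compare the infrared band ratios.

More preparation is needed when a recipe includes a divinyl crosslinker such as methylenebisacrylamide. PDMAEMA can then form insoluble particles about 30 µm wide, which become embedded in the regenerating cellulose and may account for most of the ester signal. Such mixtures are diluted fivefold with DMAc/LiCl, centrifuged and filtered before any water is added. These three flasks contain no crosslinker, so their ungrafted polymer consists of soluble chains that washing can remove. Their transparency is consistent with this, and the ordinary procedure applies.

1. Pour 10 mL of each solution slowly into about 500 mL of stirred deionized water. Break up any lumps so that free polymer has only a short distance to diffuse.
2. Collect the solids and soak them at room temperature for about five days, replacing the water every two days. This removes DMAc, lithium chloride, monomer and free PDMAEMA.
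3. Dry under vacuum until the mass is constant.
4. Record all spectra with the same settings and baseline treatment. Include unreacted cellulose regenerated in the same way as a reference.
5. Divide the ester intensity by the glycosidic intensity to obtain R = I(1724 cm⁻¹)/I(897 cm⁻¹).
6. Wash and dry a portion again, then remeasure it. If R falls, continue washing until it is steady.
7. Rank the products by R, using replicates to judge whether the differences exceed the scatter.

The result is a relative grafting index. Converting it to a mass percentage requires calibration with known blends of cellulose and PDMAEMA. An ester band alone also does not establish a covalent link, because some free chains may stay entangled. A blend of cellulose solution and separately made PDMAEMA, taken through identical washes, indicates how much is retained in that way.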